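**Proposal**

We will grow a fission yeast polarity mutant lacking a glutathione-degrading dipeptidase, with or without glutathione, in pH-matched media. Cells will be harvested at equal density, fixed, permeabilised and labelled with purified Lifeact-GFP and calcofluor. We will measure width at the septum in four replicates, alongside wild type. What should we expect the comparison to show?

**Review**

Glutathione could acidify the medium, but matching the pH answers that objection.

An actin probe in every sample raises a different question, since probes can modify living structures and give controls a head start. When expressed in growing cells, Lifeact can partly correct mutant shape and may conceal a treatment's benefit. A negative result then requires comparison with reporter-free cells.

That effect needs a cell that is still growing and building its wall. Here Lifeact arrives after fixation, when the cells are dead and their shape is established. It cannot rescue either group.

Expect the width difference to reflect glutathione's own effect. The deletion may expose narrowing by preserving the intact molecule, although that is not guaranteed. Proceed as proposed, subtract treated from untreated width in each replicate, and report the mean with its confidence interval, whether or not it shows rescue.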